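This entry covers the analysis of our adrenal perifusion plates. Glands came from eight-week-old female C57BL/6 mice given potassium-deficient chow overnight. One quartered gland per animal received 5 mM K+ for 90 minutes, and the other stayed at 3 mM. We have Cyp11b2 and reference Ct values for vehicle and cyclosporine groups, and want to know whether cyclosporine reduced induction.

Fragments from male mice can fail to respond to this stimulus, leaving inhibition impossible to judge. These donors were female, so proceed with the standard analysis.

1. Subtract the reference Ct from each Cyp11b2 Ct to correct for RNA input.
2. Subtract each control gland's value from its stimulated partner's, because pairing removes baseline differences between mice. This gives ΔΔCt.
3. Confirm that vehicle values average near −1, which shows that stimulation worked.
4. Compare ΔΔCt between groups and report 2^(−ΔΔCt). Values reliably nearer zero cycles with cyclosporine indicate reduced induction.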